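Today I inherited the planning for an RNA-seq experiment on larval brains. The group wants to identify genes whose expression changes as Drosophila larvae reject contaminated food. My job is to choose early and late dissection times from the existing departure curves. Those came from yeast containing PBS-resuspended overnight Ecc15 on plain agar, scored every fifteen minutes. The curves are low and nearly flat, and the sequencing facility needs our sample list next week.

Most people would extend the time course and dissect later, assuming that rejection is slow. But larvae on plain agar generally stay in this food, so I could end up sequencing brains that never encountered the aversive cue. Overnight Ecc15 appears to need a nutrient plate to get its metabolism going again, and the surrounding yeast won't do the job. I need new curves before I can choose any times.

I'll combine 100 µL of an OD600 200 suspension with 0.5 g of yeast, then let 100 µL portions sit on LB agar for half an hour. Each plate will get at least 40 rinsed second instars, kept dark and counted through 150 minutes. Running that batch on plain agar too will tell me whether the plate explains our flat curves. Clean yeast, killed Ecc15 and harmless E. coli should all retain larvae on LB.

If departure appears, I'll take the early sample as the curve starts rising and the late one once most larvae have left. The sequencing controls must also sit on LB, or I'll confuse medium with treatment. The sample list can wait for that pilot.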